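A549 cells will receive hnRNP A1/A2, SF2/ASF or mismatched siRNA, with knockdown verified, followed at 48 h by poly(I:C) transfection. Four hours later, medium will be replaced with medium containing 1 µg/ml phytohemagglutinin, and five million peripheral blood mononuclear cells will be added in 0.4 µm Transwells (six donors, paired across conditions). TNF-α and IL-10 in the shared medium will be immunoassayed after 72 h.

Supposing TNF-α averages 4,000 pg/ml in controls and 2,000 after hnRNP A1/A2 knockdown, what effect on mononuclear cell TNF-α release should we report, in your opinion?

Shared medium does not identify which cells released a cytokine, and poly(I:C)-stimulated A549 cells could contribute some TNF-α. To explain this result, however, their contribution would have to fall by 2,000 pg/ml. A549 cells respond mainly with interferons, interleukin-6 and chemokines, and their TNF-α output is likely to be roughly tens of pg/ml or less, with little IL-10. The medium change also removes anything released in the first four hours. Five million mononuclear cells exposed to phytohemagglutinin can readily supply thousands of pg/ml, so attributing the difference to them is reasonable.

Residual siRNA or poly(I:C) could cross the membrane and act directly on the blood cells. The siRNA was delivered two days earlier, the medium is replaced, and primary mononuclear cells transfect poorly, so meaningful direct knockdown is unlikely. Poly(I:C) carryover should be small and similar in the mismatched control.

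Loss of hnRNP A1/A2 could also reduce A549 growth or survival, changing the signals reaching the insert. This is plausible and makes an endpoint viable cell count useful when discussing mechanism. It would nevertheless be one route by which the knockdown affects the blood cells, and would not reverse the measured effect.

The result should be reported as an approximately 50% reduction in TNF-α release by phytohemagglutinin-stimulated mononuclear cells cocultured with hnRNP A1/A2-depleted, poly(I:C)-treated A549 cells, relative to mismatched siRNA controls. This is measured as accumulation over 72 hours, from 4,000 to 2,000 pg/ml, and should be accompanied by the paired donor ratios. The effect does not require cell contact, although the experiment does not distinguish the loss of a stimulatory factor from the gain of a suppressive one.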